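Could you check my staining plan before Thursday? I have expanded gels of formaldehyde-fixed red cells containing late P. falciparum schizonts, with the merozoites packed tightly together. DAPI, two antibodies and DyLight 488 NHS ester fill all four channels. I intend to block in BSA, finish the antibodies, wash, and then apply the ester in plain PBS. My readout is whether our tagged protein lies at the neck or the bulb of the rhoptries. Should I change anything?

These images form when the ester couples to amines in the expanded sample, and in plain PBS the protein-dense structures stand out. That becomes a limitation when someone needs cell outlines or borders between crowded nuclei. For those purposes, diluting the dye in 3% BSA/PBS brings out the red cell, parasite and nuclear membranes, and that signal can be subtracted from DAPI.

Your landmarks are rhoptries, which are just the sort of dense organelle that plain PBS shows well, so keep your plan.

1. Block, label with antibodies and wash as intended. The earlier BSA block will leave the protein-density pattern in place.
2. Apply the ester in plain PBS at your usual concentration, protected from light.
3. Wash, re-expand in water and collect stacks through the merozoite apices.
4. Identify the neck and bulb in the NHS channel, then overlay the antibody signal and score its position.

Examine individual slices so that overlapping rhoptries do not mislead you, and note the diluent in the image records.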